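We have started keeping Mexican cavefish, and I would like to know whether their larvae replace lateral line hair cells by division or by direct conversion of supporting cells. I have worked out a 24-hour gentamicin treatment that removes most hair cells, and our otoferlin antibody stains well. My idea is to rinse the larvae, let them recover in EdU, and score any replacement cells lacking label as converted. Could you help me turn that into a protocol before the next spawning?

You could end up reporting direct conversion for cells that were born by division. Repair can begin as soon as hair cells die, and in zebrafish, proliferation peaks about 12 to 21 hours after acute damage. If cavefish are similar, many precursors will complete S phase while still in gentamicin. No amount of EdU afterward will mark daughters that never replicate again.

Add the EdU when you add the gentamicin, and leave both on for the full 24 hours. The zebrafish concentration, 500 µM, is a reasonable starting point. Give undamaged siblings the same pulse. Fix some of each group at the rinse, and keep the others in plain medium for 48 hours. Count EdU-positive hair cells in matched neuromasts, averaging per larva, and measure replacement separately as the final total minus the group's washout mean.

The evidence behind this advice is slight even in zebrafish, and your species may keep different time. Pilot EdU during exposure, after it and across both before you interpret any unlabeled cell as converted.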